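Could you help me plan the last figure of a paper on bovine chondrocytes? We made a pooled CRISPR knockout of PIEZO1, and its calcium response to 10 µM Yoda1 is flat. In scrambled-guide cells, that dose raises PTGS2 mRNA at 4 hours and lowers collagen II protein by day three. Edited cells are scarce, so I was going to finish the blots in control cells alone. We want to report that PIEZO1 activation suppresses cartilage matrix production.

Save your edited cells for those blots. Calcium imaging covers minutes, while three days may let Yoda1 act through other routes. Its slow effects often vanish with PIEZO1 loss, even at four days, but protein changes can partly survive when early transcripts are clearly blunted. Labs disagree, so check your chondrocytes.

Run both genotypes together at several doses, with time-matched vehicle, in at least three independent experiments. Genotype the pool, keep passages low, and confirm calcium loss at each passage up to your top dose. Compare baselines, and check that ATP still raises calcium and IL-1β still induces PTGS2.

For PTGS2 and collagen II separately, calculate the retained fraction:

R = log(treated/vehicle in knockout) / log(treated/vehicle in control).

Zero means full dependence and one means none. Report its confidence interval and test the genotype-by-treatment interaction, matched by experiment. Build the figure on doses with a strong control response and low R, and confirm with siRNA.

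If collagen still falls, credit PIEZO1 only with the eliminated portion. Pools can contain functional cells, so test validated null clones before calling the rest off-target.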